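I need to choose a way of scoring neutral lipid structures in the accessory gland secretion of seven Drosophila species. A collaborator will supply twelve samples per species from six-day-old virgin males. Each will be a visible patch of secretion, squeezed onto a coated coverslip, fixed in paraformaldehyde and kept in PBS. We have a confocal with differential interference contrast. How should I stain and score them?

Comparing species by an applied stain assumes that it gets to the target in all of them. Where something stands in the way, differences in entry masquerade as differences in content. Whole accessory glands have this problem: one species' wall can keep dye out and suggest a false loss, so their negatives remain unknown until glands are punctured and restained.

That takes a wall, though, and my samples will have left theirs behind. The secretion will lie directly in the staining solution, with nothing to open.

Ordinary staining will do. I'll cover the patches with LipidTox at 1:50 in PBS for an hour, and give parallel ones LysoTracker Deep Red at 1:100. LipidTox-positive structures count as present. Where both dyes show nothing and the contrast optics reveal no similar bodies, I'll report no detectable neutral lipid structures.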